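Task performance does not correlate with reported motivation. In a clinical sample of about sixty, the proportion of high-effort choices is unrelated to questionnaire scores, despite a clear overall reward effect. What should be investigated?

Most likely nothing is wrong. Effort tasks and motivation questionnaires usually correlate weakly, and a strong group reward effect doesn't mean the task ranks individuals well. I'd investigate in this order:

1. Look at the confidence interval. Sixty people give 80% power only for correlations of about 0.35, and an observed zero is compatible with roughly ±0.25.
2. Plot both distributions, since ceiling effects or uniformly severe symptoms leave little to correlate. If choices are near ceiling, examine the least attractive offers and raise the effort next time. Also look for people who chose high effort on every trial, since they score highest without necessarily being the most motivated. They can be a sizeable minority of patients, but this may not hold in your sample, so count them and report the correlation with and without them.
3. Check split-half reliability for the task, balanced across conditions, and internal consistency for the questionnaire. Reliabilities of 0.6 and 0.8 shrink a true correlation of 0.3 to about 0.2. More trials help if the task is noisy.
4. Check what the questionnaire measures. A behavioural apathy subscale is a closer match than a total mixing mood, pleasure and social interest.
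5. See whether the proportion hides a specific effect, such as one confined to high rewards. Fit one mixed logistic model with a reward by questionnaire interaction and random reward slopes, including effort level and trial number, and label it exploratory. Check failure rates too, because avoidance may reflect inability.

If both measures are reliable and well spread, report the null with its interval. For a follow-up, detecting a correlation of 0.2 takes about 200 people, and daily activity ratings would be a useful additional comparison.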